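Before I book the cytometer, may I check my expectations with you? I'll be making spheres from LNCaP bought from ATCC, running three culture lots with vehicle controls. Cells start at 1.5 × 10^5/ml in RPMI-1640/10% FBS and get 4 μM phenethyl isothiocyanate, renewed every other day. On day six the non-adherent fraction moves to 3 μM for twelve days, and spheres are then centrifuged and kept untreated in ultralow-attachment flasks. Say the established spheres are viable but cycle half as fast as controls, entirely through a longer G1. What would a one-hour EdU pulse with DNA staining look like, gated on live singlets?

An EdU pulse works best on monolayers and suspensions, where every cell meets the label and is readily recovered singly. Spheres could fall short on either count. Poor penetration would make interior S-phase cells look negative, but EdU is small and crosses roughly 100 μm within minutes, so an hour should suffice for modest spheres. Failure would show as EdU-negative cells with mid-S DNA content. Dissociation could also bias the singlets, but LNCaP aggregates generally disperse enzymatically, and losses would have to be strongly phase-selective to conceal a twofold change.

With S and G2/M durations unchanged, doubling the cycle roughly halves their shares. As a rough illustration, controls with 72% G1, 20% S and 8% G2/M would become about 87%, 9% and 4%.

The expected plot is therefore the usual EdU horseshoe with about half as many cells in it, a larger EdU-negative G1 cluster and a smaller G2/M cluster. The arc should be about as bright as in controls, because the rate of DNA synthesis is unchanged, and the DNA peaks should stay in place. Pulse the spheres intact, then dissociate them and apply a fixable viability dye before fixation and the click reaction.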